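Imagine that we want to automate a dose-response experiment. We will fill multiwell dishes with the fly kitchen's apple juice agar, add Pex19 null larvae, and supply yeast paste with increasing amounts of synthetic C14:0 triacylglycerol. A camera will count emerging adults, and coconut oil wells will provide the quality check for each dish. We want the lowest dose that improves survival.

Before you program the camera, get the nipagin out of that agar. On ordinary plates, this antifungal hides the synthetic fat's rescue of these mutants, yet leaves coconut oil working. Your wells hold the same medium, so every dish could pass its quality check while an active fat looks useless. Omitting nipagin lets the rescue show.

Put zero-dose mutants on that same agar for comparison, and run healthy larvae across the doses to catch harm. Then read your lowest effective dose from the nipagin-free curve.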